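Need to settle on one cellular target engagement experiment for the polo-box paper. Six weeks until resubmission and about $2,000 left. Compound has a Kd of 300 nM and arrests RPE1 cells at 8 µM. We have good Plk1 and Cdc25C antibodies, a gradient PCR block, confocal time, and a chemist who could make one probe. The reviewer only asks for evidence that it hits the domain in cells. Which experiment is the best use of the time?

Do a Plk1 co-IP, but buy an antibody that detects phosphorylated PBIP1/CENP-U, which Plk1 primes itself. Cdc25C can drop without direct competition, probably because inhibiting Plk1 lowers Cdk1 priming. This may not hold everywhere, so blot both and check that their shifted forms persist in the inputs, shortening treatment if they fade. A thermal shift on full-length Plk1 would not identify the domain, and a probe could consume all six weeks.

Arrest cells in nocodazole first so that mitotic index is matched, then treat for two hours with vehicle or 2, 8 and 25 µM compound. Keep compound and phosphatase inhibitors in the buffers, and quantify slow-migrating PBIP1 per Plk1 over three repeats. Include IgG, an inactive analogue if available, and a sample given compound only at lysis to check for disruption after extraction. If you know a mutation that blocks compound binding but spares phosphopeptide binding, repeat with tagged wild-type and resistant Plk1. Any loss from fully resistant bait is indirect.

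If the co-IP is not convincing within two weeks, switch to confocal measurement of Plk1 loss from kinetochores, which also depends on the polo-box.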